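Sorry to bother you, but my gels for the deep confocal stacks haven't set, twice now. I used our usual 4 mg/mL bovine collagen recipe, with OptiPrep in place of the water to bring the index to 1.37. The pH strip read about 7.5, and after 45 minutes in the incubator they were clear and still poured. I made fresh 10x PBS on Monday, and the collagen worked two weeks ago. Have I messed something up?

I doubt you made a mistake in the mixing. The cause is very likely the OptiPrep: its iodixanol stops collagen assembling into fibrils, without denaturing it. A few percent can prevent setting, and reaching 1.37 takes a little over 20%. I would cast the gel with water as usual, keeping OptiPrep out of any cell suspension too, and soak the iodixanol in afterwards.

The new 10x PBS is a distant second, because too much salt slows gelation. Less likely is a pH error, as strips are only approximate in viscous mixes. To separate these, make three 100 µL cell-free gels, check their pH with narrow-range paper, and tilt them after 45 and 90 minutes at 37°C:

- Make the first with water and an old or borrowed PBS. If this fails, check the neutralization and incubator temperature, then try another collagen bottle.
- Make the second with water and Monday's PBS. If this fails while the first sets, remake the PBS.
- Make the third with OptiPrep and the trusted PBS. If only this fails, OptiPrep is responsible.

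Judge by tilting, because index matching makes even a set gel look clearer.

For the real samples, let the normal recipe set for 60 to 90 minutes. Mix about 38 parts OptiPrep with 62 parts medium or buffer, giving roughly 23% iodixanol, and cover the gels with at least five times their volume. For gels about 1 mm thick, allow three to four hours with one or two changes, or overnight for thicker ones. Check the last bath with a refractometer if you can, and image in that same solution, covered, so the index stays put. Iodixanol's effect on existing fibrils is uncertain, so first check that a soaked spare gel stays intact for a full imaging session. With live cells, include a gel without iodixanol to check that they behave normally.

If you need OptiPrep present during casting, halving it is unlikely to help, and I would not count on longer setting or rat tail collagen. Use covalent crosslinking, such as norbornene-modified collagen with thiolated gelatin and LAP photoinitiator, cured at 405 nm. That gel may not be fibrillar, so soaking your usual gels is best for comparison with earlier results.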